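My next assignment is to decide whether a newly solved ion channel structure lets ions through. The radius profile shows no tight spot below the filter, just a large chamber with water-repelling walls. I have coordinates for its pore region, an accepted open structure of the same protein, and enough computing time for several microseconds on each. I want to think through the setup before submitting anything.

My instinct is to protect the fragment by restraining its backbone throughout. But such a chamber may shut by losing water as its helices edge together, so I could be forcing it to conduct. Free side chains would not fix that. Once the chamber fills, I will release the entire protein, allow at least 200 ns without voltage for shape and water content to settle, and keep it free while measuring current. The open structure gets identical treatment. I need substantially lower hydration and current, in an intact pore, to call the relaxed state non-conducting.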